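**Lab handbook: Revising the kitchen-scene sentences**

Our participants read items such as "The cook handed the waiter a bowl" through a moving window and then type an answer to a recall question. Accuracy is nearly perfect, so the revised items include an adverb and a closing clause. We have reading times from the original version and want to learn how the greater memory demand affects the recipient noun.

1. Run both versions with random assignment. Extra material can make shared words about 25% faster even as recall worsens, so the old times are no neutral baseline.
2. To isolate memory demand, manipulate it between sentences of equal total length. Putting additions after the noun does not protect it.
3. Keep trial counts, fillers and question types fixed, because readers adapt to what is asked.
4. On shared words, fit log(RT) ~ length * trial + (1 | participant) + (1 | item), with supported random slopes. Standardize trial and code short as −0.5 and long as +0.5. The length coefficient b gives a percentage change of 100 × (exp(b) − 1). Avoid residualizing within participants, which erases group differences.
5. Refit without formerly final words or words just after insertions, to rule out local effects.
6. Model recall over trials with logistic mixed regression before assuming boredom, since acceleration with improving accuracy suggests learning.
7. Rely on your own estimate, because the expected size comes from nonrandomized evidence in one language.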